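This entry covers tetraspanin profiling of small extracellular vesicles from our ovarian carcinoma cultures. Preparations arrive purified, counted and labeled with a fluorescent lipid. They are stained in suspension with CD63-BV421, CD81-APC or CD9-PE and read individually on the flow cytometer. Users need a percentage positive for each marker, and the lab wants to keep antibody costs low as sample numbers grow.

Test staining volume and vesicle input for each antibody before adopting a small reaction.

1. Stain 10^7 vesicles in both 25 and 100 µL for 45 minutes at room temperature, mixing in the dark. Begin with CD63 at 10, CD81 at 5 and CD9 at 2.5 µg/mL. The smaller volume can give roughly a quarter of the CD63 percentage without affecting the other markers. Evidence for this is narrow, so check it on our cells.
2. In both volumes, cross 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles. Fewer vesicles can improve labeling when doubled antibody does not, so titration alone can falsely suggest saturation.
3. Remove free antibody with a 300 kDa filter and gate against isotypes at each concentration, because background can rise with dose.
4. Compare percentages, because intensity can stay flat while positives are lost.
5. Adopt the cheapest condition that more volume, fewer vesicles and more antibody cannot improve. If CD63 is still rising at 100 µL, report that labeling may be incomplete.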